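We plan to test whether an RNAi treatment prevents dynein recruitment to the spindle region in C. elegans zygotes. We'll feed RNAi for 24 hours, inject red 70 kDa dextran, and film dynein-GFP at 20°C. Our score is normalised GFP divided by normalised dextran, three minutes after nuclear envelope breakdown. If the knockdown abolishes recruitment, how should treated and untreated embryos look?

Best answer: Your definition of "no recruitment" comes entirely from an added substance that you trust to do nothing. When such a control mimics part of the effect, that part vanishes from the comparison. Fly researchers meet this with an inactivated blocker of synaptic release, which can slightly alter neuronal branching, possibly through leftover activity. Measured against it, the active blocker can seem less effective than it is.

Dextran is your imperfect control. Though nobody knows why, it builds up in the spindle region after breakdown. Dynein peaks at only about 1.5–1.7 times initial embryo intensity, so untreated embryos could score close to one. Knockdowns would fall below one, provided the dextran behaves the same in them. You might then report no normal recruitment, and exclusion after RNAi.

Change the polymer, since another dextran size is unlikely to help. Polyethylene glycol (PEG) doesn't accumulate, on the limited evidence available. Try nonreactive rhodamine-PEG at 20–40 kDa, injected into the gonad at least three hours ahead. In both groups, confirm that its spindle-to-cytoplasm ratio settles near one. Dividing at that plateau should put untreated embryos clearly above one and fully effective knockdowns near it.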